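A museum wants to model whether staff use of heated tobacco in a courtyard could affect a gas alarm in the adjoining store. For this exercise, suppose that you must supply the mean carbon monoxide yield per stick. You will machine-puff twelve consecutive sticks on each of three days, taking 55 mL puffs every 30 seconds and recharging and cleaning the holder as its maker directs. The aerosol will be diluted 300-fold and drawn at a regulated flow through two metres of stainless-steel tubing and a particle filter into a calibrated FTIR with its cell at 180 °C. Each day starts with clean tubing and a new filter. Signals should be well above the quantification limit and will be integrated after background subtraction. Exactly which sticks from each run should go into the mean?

The natural choice is every stick, but that would be wrong if position in the run distorted the measurement.

Clean tubing and a new filter might retain analyte until conditioned, making the first sticks read low. That matters for nicotine and other condensable compounds. Carbon monoxide, however, is a permanent gas that passes through stainless steel tubing and particle filters with negligible loss under these conditions. Transit merely delays its signal, which integration accommodates.

The first stick might also differ because the holder starts cold, or later ones because the battery weakens and residue builds up. However, the holder is recharged and cleaned as directed, and staff also start with cold holders. Any remaining variation is part of the use being modelled.

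Late sticks could read wrongly if a loaded filter reduced the flow, but the flow is regulated, and 300-fold dilution keeps loading light. Deposits decomposing into extra carbon monoxide are also implausible as a significant source, since particles are removed before the cell and 180 °C is well below the usual heater temperature.

Finally, water and carbon dioxide could interfere with the spectrum, or weak signals could disappear into the baseline. Dilution and the hot cell prevent condensation, carbon monoxide has a distinctive band that a calibrated FTIR can separate, and the background-subtracted signals should be well above the quantification limit. None of this singles out early or late sticks.

Include sticks one through twelve on all three days, giving 12 × 3 = 36 sticks, with none discarded for conditioning. Ordinary scatter without an appreciable start-up artefact is expected, and confidence in this choice is high.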